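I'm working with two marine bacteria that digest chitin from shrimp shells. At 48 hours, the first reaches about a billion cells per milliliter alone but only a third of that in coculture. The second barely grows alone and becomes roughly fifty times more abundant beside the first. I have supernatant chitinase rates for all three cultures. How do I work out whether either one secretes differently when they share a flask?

Start by blending the monoculture supernatants and checking that their rates add, corrected for dilution. Chitinases can act synergistically, and if yours do, this plan will not apply.

Your main task is to learn how each strain's activity depends on its density. If output levels off, a per-cell calculation could undercount your first strain up to threefold and greatly overcount your second.

Grow both separately to densities bracketing their solo and shared counts, always with the same chitin for 48 hours. Try limiting another nutrient for the first. Give the second its partner's spent medium, beginning around 1:40 to 1:10, ultrafiltered and confirmed free of chitinase activity. Check that another donor's medium gives the same curve, since otherwise density alone does not explain output.

Fit rate = un/(K + n), where n is density, u the plateau and K the half-saturation density. Your strains may not saturate, so compare a proportional fit. Add the curves at coculture counts for P and at solo counts for S, and keep your summed monoculture rates as a check on S and a rival prediction.

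Report P − S for growth and observed activity minus P for apparent secretion change, carrying through counting and fitting errors.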